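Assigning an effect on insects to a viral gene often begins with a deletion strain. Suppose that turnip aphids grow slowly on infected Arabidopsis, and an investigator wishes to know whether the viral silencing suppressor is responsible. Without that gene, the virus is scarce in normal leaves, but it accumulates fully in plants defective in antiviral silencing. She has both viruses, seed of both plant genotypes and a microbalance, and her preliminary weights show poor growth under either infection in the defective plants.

Restoring titer removes one confounder but may introduce another, since the host defect can turn a plant that deters feeding into one that is toxic. Weight registers both alike. The investigator must therefore identify the mechanism in each treatment, taking intact virus in normal plants as her standard.

She grows both genotypes with each virus and with mock inoculation, and verifies accumulation. At least 24 day-old nymphs per treatment are weighed, fed for five days and reweighed. Relative growth rate equals ln(final weight/initial weight) divided by days. All then spend a second interval on healthy wild-type plants. Separately, about 15 adults per treatment provide 12-hour electrical penetration graphs. Every comparison uses mocks of the corresponding genotype.

Deterrence appears as curtailed phloem ingestion with restored growth after transfer. Toxicity is inferred from normal or raised ingestion with persistently slow growth. The remaining combinations are ambiguous.

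A deletion strain that recreates the standard mechanism shows that the suppressor is not needed to trigger it. A different mechanism, seen only with intact virus in defective plants, reveals something the suppressor can do but does not account for normal infection.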